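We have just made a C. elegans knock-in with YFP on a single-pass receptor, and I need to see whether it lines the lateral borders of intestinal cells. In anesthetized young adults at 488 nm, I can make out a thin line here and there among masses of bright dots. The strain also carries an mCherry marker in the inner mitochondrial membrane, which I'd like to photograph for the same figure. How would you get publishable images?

Split the animals, heat-fixing one portion for the receptor and keeping the other alive for mitochondria. The dots are probably autofluorescent gut granules, and extra laser power would amplify them along with YFP. A short exposure to 95°C water nearly erases them and generally preserves reporters anchored in the plasma membrane. Mitochondrial reporters become dim or disorganized, even those in the inner membrane.

1. Collect washed worms in a tiny volume of S medium in a polypropylene tube, with no anesthetic.
2. Pipette in about 1 ml of water preheated to 95°C. Try durations between a few seconds and a minute, and settle on the briefest that removes the dots.
3. Cool immediately, restore S medium, and mount on a grooved 10% agar pad.
4. Photograph fixed and live siblings in one session with unchanged settings, including untagged controls for both.

Only small samples support this technique, so make sure the lines you can already see between granules stay equally bright and continuous. Expect a rounder lumen, and do not interpret that as a phenotype.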